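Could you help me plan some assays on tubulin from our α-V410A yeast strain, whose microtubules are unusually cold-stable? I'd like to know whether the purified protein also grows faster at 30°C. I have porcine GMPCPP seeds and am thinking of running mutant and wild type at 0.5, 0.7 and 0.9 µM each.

Growth rates come only from seeds that put out measurable extensions, and active tubulin that favors assembly sometimes produces none at wild-type concentrations. Pure V410A seems to show no dynamics on your seeds anywhere from roughly 0.1 to 1.5 µM, though this has not been rigorously documented.

Check that span first with pure-mutant dilutions and a wild-type control. If nothing grows, mix the two proteins 1:1 and use your three concentrations as totals, beside pure wild type. Add wild type alone at 0.25, 0.35 and 0.45 µM, which probably won't grow but needs confirming. The mixture is working if it elongates while those controls don't. Expect it to outpace wild type, with a rate-versus-concentration slope about twice as steep.

Why would the pure protein fail? The cause isn't known. It might assemble or aggregate away from the seeds, or it might be unable to start on them. Both are guesses, and mixing is useful either way.

Measure it pure if you find a usable range. Otherwise, use the mixture and present the rates as the mixture's.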